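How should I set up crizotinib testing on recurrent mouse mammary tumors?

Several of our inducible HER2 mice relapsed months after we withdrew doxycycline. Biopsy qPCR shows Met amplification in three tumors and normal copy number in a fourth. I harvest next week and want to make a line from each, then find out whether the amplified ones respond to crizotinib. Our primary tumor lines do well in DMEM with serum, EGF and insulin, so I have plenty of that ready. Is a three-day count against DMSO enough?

Best answer: The standard plan is to reuse the primary tumor medium and compare drug with DMSO, but that leaves out Met's ligand, hepatocyte growth factor (HGF). Amplified cells can still need it. Stroma can provide HGF in the mouse, and serum, EGF and insulin may not replace it in a dish. If your DMSO wells barely grow, crizotinib has little growth to block, and a sensitive line looks resistant. Non-amplified cells might also take over before you run the assay.

1. Plate each digest in DMEM with 10% serum, 1% glutamine stock, 1% penicillin/streptomycin, 10 ng/mL EGF and 5 µg/mL insulin. Leave out doxycycline.
2. **Include 250 ng/mL recombinant HGF from the first plating.** Keep a smaller flask without it.
3. Run Met qPCR on each tumor and its early passages, normalized to a reference gene and normal tissue. Falling copy number suggests overgrowth or amplicon loss.
4. Bank cells, then find the lowest HGF dose that maintains growth and amplification. The starting dose is workable but has not been optimized.
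5. Give all four lines three days in **vehicle, HGF, 500 nM crizotinib, or HGF plus crizotinib.**
6. Calculate doublings as log2(final count/starting count), comparing drug and vehicle at the same HGF level. Never call resistance against a control that did not grow.
7. Check that HGF raises phospho-Met and crizotinib lowers it.

A ligand-dependent line should grow well only with HGF and lose that gain under drug. Your non-amplified line, if independent of Met, should grow about equally throughout. Drug-sensitive growth without the supplement points to constitutive or autocrine signaling. Such a line needs no added HGF, which could even blunt its response.

Direct evidence for this requirement is thin, labs report mixed results, and deriving cells in HGF may itself favor dependence. Use your parallel flasks to check what your tumors need.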